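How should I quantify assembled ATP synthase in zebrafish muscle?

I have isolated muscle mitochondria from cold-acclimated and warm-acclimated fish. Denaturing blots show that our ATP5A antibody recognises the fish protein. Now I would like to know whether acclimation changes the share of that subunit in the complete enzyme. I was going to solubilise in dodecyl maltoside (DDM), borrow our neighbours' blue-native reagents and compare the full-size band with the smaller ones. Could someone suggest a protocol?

Best answer: Use high-resolution clear-native PAGE for this. The Coomassie G-250 in blue-native reagents can pull the F1 head off the membrane sector, Fo. A detached head looks like an assembly intermediate, so you would underestimate assembly. The evidence is qualitative, and the splitting is partial and occurs in only some samples. It could differ between your groups, and there is no established correction. Trying another detergent with the dye still present cannot rule it out.

1. Solubilise on ice for 15 minutes in 0.5% DDM, 1 M 6-aminocaproic acid and 50 mM bis-tris, pH 7.0. Titrate DDM for fish muscle, starting at 1–2.5 g per gram of protein, then use one ratio throughout.
2. Spin for 20 minutes at 16,000 × g. To the supernatant, add one-tenth volume each of 50% glycerol and 0.1% Ponceau S. No sample or buffer should contain Coomassie.
3. Load 5–10 µg of protein on a 3–12% gradient with a 3% stack.
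4. Start with a cathode buffer of 50 mM Tricine, 15 mM bis-tris, 0.05% sodium deoxycholate and 0.02% DDM. Its mixed micelles provide the negative charge. The anode buffer is 50 mM bis-tris-HCl. Keep both near pH 7.0.
5. Run at 4°C, at 100 V through the stack and then 200 V, capped at 15 mA. Stop while the front is still on the gel.
6. Blot for ATP5A. Look for holoenzyme around 610 kDa, F1 around 390 kDa and free subunit near the front. Enzyme missing its mitochondrially encoded subunits may appear around 550 kDa.
7. Divide holoenzyme signal by all ATP5A signal in the lane for a semi-quantitative assembled fraction.

Healthy control muscle should give little free F1. Confirm the holoenzyme with an ATP8 antibody that recognises zebrafish. You can also run one extract both ways, since F1 seen only with Coomassie suggests an artefact.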